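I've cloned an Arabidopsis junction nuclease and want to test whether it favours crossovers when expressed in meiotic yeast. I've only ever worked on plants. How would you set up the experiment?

I'd induce it in ndt80Δ cells, which arrest in pachytene with unresolved junctions, and measure the products by Southern blot. Shut off new DNA breaks before inducing, or an unbiased nuclease can look crossover-specific, probably because it also cuts young intermediates destined to become noncrossovers. Ask a yeast meiosis lab for SK1 strains carrying ndt80Δ, Gal4-ER, the HIS4::LEU2 hotspot and REC104-FRB in an anchor-away background, which lets rapamycin stop breakage.

1. Integrate a tagged, intron-free coding sequence under the GAL1 promoter, with any essential partner subunit. Make catalytically dead and inducible CDC5 strains too, the latter as a crossover-biased reference.
2. Use fresh diploids that grow on glycerol, since sporulation requires respiration. Grow in YPD, then about 14 hours in acetate presporulation medium, and transfer to 1% potassium acetate with required supplements at 30°C. Shake hard in flasks ten times the culture volume.
3. At seven hours, add 1 µg/mL rapamycin. At eight, split the culture and add 1 µM estradiol or ethanol. Sample at zero hours and hourly from seven to twelve, checking nuclear expression by immunostaining.
4. Psoralen-crosslink before extracting DNA. Use XhoI for joint molecules and crossovers, and XhoI plus NgoMIV to compare crossovers with noncrossovers, confirming the digests for your allele.

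Run three independent cultures, and check that both products plateau with rapamycin alone. Divide the crossover gain after induction by the noncrossover gain. A ratio near one means little or no bias.

If Southerns are impractical, test rescue of crossing over in mlh3Δ using fluorescent spore markers in an NDT80 strain. That is easier, but shows crossover activity without establishing bias.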